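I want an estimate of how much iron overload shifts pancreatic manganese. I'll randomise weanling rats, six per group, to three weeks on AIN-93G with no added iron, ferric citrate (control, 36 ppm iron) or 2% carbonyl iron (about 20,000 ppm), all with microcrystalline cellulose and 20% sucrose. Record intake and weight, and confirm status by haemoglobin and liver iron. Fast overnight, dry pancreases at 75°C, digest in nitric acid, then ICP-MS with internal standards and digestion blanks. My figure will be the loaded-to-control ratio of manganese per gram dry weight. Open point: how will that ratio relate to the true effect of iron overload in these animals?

At 2% of the diet, the iron could bring its own manganese. However, carbonyl iron is made from distilled iron pentacarbonyl, which leaves very little manganese in the product. Assuming roughly 10 ppm in the powder, it would add 0.2 mg/kg to a diet already supplying about 10 mg/kg. That 2% increase, further damped by regulated absorption and biliary excretion, is negligible beside a roughly 550-fold rise in iron and the variation among six rats.

The ratio should therefore be a fair estimate of how this dietary iron overload shifts pancreatic manganese. Report it with a confidence interval calculated on the log scale, alongside liver iron, intake and weight.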